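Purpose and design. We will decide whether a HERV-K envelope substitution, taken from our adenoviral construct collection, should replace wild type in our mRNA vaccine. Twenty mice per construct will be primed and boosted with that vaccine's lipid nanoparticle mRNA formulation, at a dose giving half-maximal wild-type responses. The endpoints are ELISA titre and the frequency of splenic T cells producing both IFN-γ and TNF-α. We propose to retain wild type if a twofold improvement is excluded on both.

Rationale. Similar responses arise either when two antigens are similarly immunogenic or when their delivery conceals a difference. Concealment is a concern in mice given adenoviral vectors, where a HERV-K envelope variant can tie with wild type and yet outperform it as mRNA or adjuvanted protein. The animals in this study receive no adenovirus. They are primed and boosted with the intended mRNA product, at a dose that leaves room for responses to rise. The comparison therefore answers the selection question directly.

Analysis. The mouse is the experimental unit. For each endpoint, we will analyse log-transformed values, calculate the variant minus wild-type difference with a Welch 95% confidence interval, and back-transform to obtain a ratio of geometric means. T cell frequencies will first be corrected for unstimulated background, with values below detection set to half the detection limit. Individual animals will be plotted beside the estimates.

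Decision. If both upper confidence limits are below two, we will drop the substitution and continue the mRNA vaccine with wild type.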